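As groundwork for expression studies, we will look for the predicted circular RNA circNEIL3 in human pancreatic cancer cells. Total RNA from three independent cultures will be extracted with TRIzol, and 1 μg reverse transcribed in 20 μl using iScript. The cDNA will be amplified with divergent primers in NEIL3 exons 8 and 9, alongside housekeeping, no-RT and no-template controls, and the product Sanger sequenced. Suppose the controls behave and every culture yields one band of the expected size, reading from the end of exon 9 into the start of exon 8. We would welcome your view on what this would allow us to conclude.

My first question is whether a circle would be copied in useful amounts. It has no poly(A) tail, but iScript includes random primers as well as oligo(dT), and 1 μg in 20 μl is within its capacity, at the upper end. At roughly 10–20 pg of RNA per cell, that represents 50,000–100,000 cells. Even one circle per cell, copied at 10% efficiency, would put several hundred templates into a PCR receiving a tenth of the cDNA. I see nothing running short.

Could the reversed junction come from the genome? A tandem duplication of exons 8 and 9 would place 9 before 8. Its breakpoints would probably be intronic, making the DNA product far longer than the observed band, so clean no-RT controls wouldn't exclude a spliced linear transcript from that allele. All three cultures would share it, too. However, a cancer genome carries roughly tens to hundreds of rearrangements across three billion bases, and this one needs ends in two particular introns, spanning perhaps kilobases each. I would put that well below one chance in a hundred. Back-splicing, by comparison, occurs in thousands of expressed genes, and this very junction was predicted.

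I also wonder about template switching during reverse transcription, or trans-splicing. Switching tends to follow short repeats and give variable joins, so one repeatable product at the exact splice boundaries argues against it. Trans-splicing would give the exact join, but is generally much rarer than back-splicing.

I would conclude that these cells express RNA carrying the predicted exon 9 to exon 8 junction, very probably circNEIL3, which is a sound basis for the expression studies. The result doesn't establish abundance, the full internal sequence or covalent closure. To demonstrate circularity directly, I would add RNase R treatment, expecting the junction to persist while linear NEIL3 falls.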